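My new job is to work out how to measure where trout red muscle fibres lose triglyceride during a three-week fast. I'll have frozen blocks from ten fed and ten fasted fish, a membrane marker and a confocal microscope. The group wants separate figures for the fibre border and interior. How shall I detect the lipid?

Two figures from one cell mean trusting my label equally in two surroundings. If false signal or missed targets are commoner in one, I'll manufacture a regional effect in fish after fish.

My habit would be Oil Red O, but in human fibres it overweights the border, possibly through membrane staining and a background that buries droplets. I can only suspect the same in trout. If so, fasting might wrongly appear to leave the interior untouched.

Since Oil Red O can make a general loss look peripheral, I'll start with BODIPY 493/503: fixed sections, 20 minutes in darkness, fed and fasted tissue side by side, and imaging within a day. I'll compare percentage stained area by region at uniform thresholds. BODIPY could have its own bias, so I'll request fresh samples from a few fish for electron microscopy, which should show whether the distribution holds.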